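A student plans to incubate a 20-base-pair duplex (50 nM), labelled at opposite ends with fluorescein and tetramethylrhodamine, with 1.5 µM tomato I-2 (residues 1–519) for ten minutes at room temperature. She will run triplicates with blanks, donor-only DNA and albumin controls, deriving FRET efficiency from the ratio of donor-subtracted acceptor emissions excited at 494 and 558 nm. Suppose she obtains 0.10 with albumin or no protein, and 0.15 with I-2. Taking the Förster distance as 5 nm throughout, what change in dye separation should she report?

The separation follows from R = R0(1/E − 1)^(1/6). With R0 at 5 nm, an efficiency of 0.10 gives 7.21 nm and 0.15 gives 6.68 nm. The starting value is sensible for about 6.8 nm of B-form DNA plus dye linkers.

Adding protein could alter intensities without moving the dyes, since it dilutes the sample, changes how much DNA sticks to the tube and may scatter light, while illumination can bleach the labels. However, both acceptor emissions come from the same molecules in the same sample, so concentration and acceptor quantum yield cancel in their ratio. Bleaching should be slight during brief scans, and loss of fluorescein would lower the apparent transfer. Scatter would have to survive blank and donor subtraction and equal half the original sensitised emission, which is unlikely in a clear solution. Albumin giving the same value as no protein also argues against a general effect of protein on surfaces or optics.

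Bound I-2 could also change the dyes' environment or mobility, and its storage buffer could affect pH-sensitive fluorescein. Explaining the whole result through R0 would require an 8% increase, or roughly a 60% rise in the product of donor quantum yield, spectral overlap and orientation factor. A small addition to a buffered sample is unlikely to do that, and donor quenching would act in the opposite direction. Restricted dye rotation is not excluded by the albumin control, but nothing given suggests an effect that large, so it is enough to state the fixed R0 as an assumption.

She should report a decrease in apparent dye separation of about 0.5 nm, from 7.2 to 6.7 nm, assuming R0 remains 5 nm. This is an ensemble value over bound and free duplexes, consistent with I-2 bending or otherwise distorting the DNA.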